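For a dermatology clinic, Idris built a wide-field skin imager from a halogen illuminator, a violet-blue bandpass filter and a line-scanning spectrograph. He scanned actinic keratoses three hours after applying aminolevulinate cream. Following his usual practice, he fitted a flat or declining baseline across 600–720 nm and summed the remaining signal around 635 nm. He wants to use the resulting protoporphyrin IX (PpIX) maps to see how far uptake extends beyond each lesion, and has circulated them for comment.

The baseline rule needs changing before these boundaries can be trusted. A halogen bulb emits far more red than violet, and even slight filter leakage returns from skin as a background that increases with wavelength. Where it beats the autofluorescence, the true baseline goes uphill. Neither dark frames nor response calibration will remove it. The best Idris's rule can offer there is a flat line, which lies too high near 635 nm and probably erases faint uptake.

I recommend this reanalysis.

1. Fit the whole window with a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, in which Pₖ represents each photoproduct. Require a ≥ 0 and cₖ ≥ 0, but **let each pixel choose an uphill or downhill line** with a free intercept.

2. Examine what is left over on blank phantoms, untreated skin and glare. Keep the line unless there is repeatable structure, in which case try curvature or a measured leak spectrum. Support for this approach comes from limited surgical use, so also add known peaks to this imager's blanks and check recovery under both rules.

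3. Draw boundaries from fit confidence. Multiply the residual variance by (AᵀA)⁻¹, A being the design matrix, and convert a's variance into a 99.99% half-width h. Display opacity max(0, 1 − h/a), using zero wherever a vanishes. Inflamed and pale skin will have different detection limits, which one cutoff cannot respect.

4. Obtain concentrations by dividing fluorescence by Rx·Rm^p. Here Rx and Rm are calibrated white-light reflectances over 465–485 and 625–645 nm. Establish the exponent, correction bounds and scale in phantoms with skin-like absorption and scattering. The correction is doubtful below about 1% blood, which may include much pale skin.

5. Confirm performance with a contact probe and a dilution series, accepting levels whose contrast-to-noise against matched blanks exceeds three.

A laser or well-filtered LED might justify the original rule, provided blanks confirmed it.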